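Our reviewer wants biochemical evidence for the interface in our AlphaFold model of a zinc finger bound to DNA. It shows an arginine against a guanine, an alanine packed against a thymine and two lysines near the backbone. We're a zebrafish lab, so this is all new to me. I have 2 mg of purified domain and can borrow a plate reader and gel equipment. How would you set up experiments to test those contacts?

I'd measure binding while changing each side of the predicted interface, starting with the DNA because your 2 mg is ample for that.

1. Set up fluorescence polarization, if the reader has polarizers, with a roughly 20 bp fluorescein duplex at 2 nM. Titrate protein from 0.5 nM to 5 µM in 20 mM HEPES pH 7.5, 100 mM NaCl, 10 µM zinc sulfate, 0.5 mM TCEP and 0.01% Tween 20. Otherwise use gel shifts. Omit EDTA everywhere, since it strips zinc.
2. Confirm that scrambled DNA binds much more weakly. If the parent Kd is below about 10 nM, raise the salt so that differences show.
3. Replace the guanine with 7-deazaguanine to remove an arginine hydrogen-bond acceptor, and the thymine with deoxyuridine to remove the methyl facing alanine. Include a substitution at an uncontacted position. Also order C:G and 5-methyl-C:G in place of that T:A, since deoxyuridine may miss a contact if the complex rearranges to compensate. Tighter binding with methylcytosine than cytosine supports methyl recognition. If deoxyuridine changes little and neither cytosine duplex binds specifically, report the contact as unresolved.
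4. Make the arginine-to-alanine and both single lysine-to-alanine mutants, checking folding by circular dichroism. The lysine mutants should lose some affinity but retain sequence preference.
5. Test the arginine mutant on the deazaguanine duplex. If the analog hurts wild type but no longer hurts the mutant, that is your strongest evidence for the pairing.

Report Kd values from three independent titrations, since the methyl and lysine effects may be only two- to threefold. Order the modified oligos first, as they can take weeks.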